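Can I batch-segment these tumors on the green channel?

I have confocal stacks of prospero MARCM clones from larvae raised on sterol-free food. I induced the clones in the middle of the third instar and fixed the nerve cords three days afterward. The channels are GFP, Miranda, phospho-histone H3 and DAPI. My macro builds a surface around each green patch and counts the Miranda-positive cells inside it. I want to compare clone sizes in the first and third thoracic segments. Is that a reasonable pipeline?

Yes, run it as planned. The detail that settles it is that you fixed three days after induction.

A green mask becomes a problem when clones like yours are left for about a week in larvae that cannot pupariate. By then, many mutant neuroblasts have entered a quiescent-like state and lost GFP, although they still stain for Miranda. The mask skips them, so a tumor that has merely stalled appears to shrink. Your clones are young and have not had that long chase. The diet alone is no reason to distrust the label.

Build the GFP surfaces in three dimensions with the same settings throughout. Use DAPI to separate neighboring cells, count those with Miranda, and assign each clone to its segment. Look over a few overlays for merged clones or split nuclei, as you would with any macro. Then compare the segments, treating each larva as a replicate.

If you later add a week-long chase, outline those tumors by their clusters of extra Miranda-positive cells. For the present stacks, GFP is a suitable boundary.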